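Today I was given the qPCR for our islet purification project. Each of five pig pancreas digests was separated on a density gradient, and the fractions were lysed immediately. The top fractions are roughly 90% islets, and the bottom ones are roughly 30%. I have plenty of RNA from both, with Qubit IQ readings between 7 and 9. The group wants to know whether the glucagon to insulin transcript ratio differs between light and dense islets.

The bottom fractions are about 70% other tissue, and most of that will be acinar. RNase exposure therefore follows the very grouping I am testing. Since transcripts decay at different rates, taking a ratio will not necessarily cancel the damage. Nor do the IQ readings settle it, because badly fragmented RNA can score well and still amplify late.

Before making cDNA, I will log acinar content and obtain a Bioanalyzer RNA integrity number (RIN) for every fraction, including the top ones, which are also fresh isolates. I want similar values in each pair, preferably at least 7. Values from 5 to 7 get a warning, and anything lower gets excluded or recollected.

This weakness of IQ is only thinly documented, so I will plot raw reference Ct at equal input against both scores, adding intact RNA from cultured islets to cover the range. If the dense fractions all fail, the most I can offer is an exploratory result with short amplicons. My report will list RIN and exclusions by fraction.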